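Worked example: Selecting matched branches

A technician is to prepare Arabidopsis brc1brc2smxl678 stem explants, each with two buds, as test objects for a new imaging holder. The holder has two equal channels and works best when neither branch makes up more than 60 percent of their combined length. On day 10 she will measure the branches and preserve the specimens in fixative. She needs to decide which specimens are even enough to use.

The ordinary endpoint calculation answers this question. For every explant that has produced branches, divide the length of the longer by the length of both together. The result, called the relative growth index, is 0.5 for a perfect match and approaches 1 as the pair becomes lopsided. Branches of 33 and 27 mm would give 0.55 and pass, whereas 45 and 15 mm would give 0.75 and fail.

More work is needed when this index stands in for competition between buds. In brc1brc2smxl678, one bud can lead, cease growing and give way to the other within 10 days, so final lengths understate the earlier dominance. An investigator studying that interaction would record both buds each day and plot one against the other.

Here, however, the quantity wanted is simply how evenly the finished length is divided. A pair that grew in succession fits the holder just as well as a pair that grew together. The technician should measure once on day 10 and keep the specimens scoring 0.60 or less.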